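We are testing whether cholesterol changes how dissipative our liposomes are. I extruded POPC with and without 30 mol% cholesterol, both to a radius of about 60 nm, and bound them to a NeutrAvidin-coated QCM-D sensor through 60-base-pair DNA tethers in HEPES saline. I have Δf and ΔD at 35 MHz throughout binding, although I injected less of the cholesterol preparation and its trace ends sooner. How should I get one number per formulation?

The customary number is the intercept of ΔD/|Δf| plotted against |Δf|, but with tethered liposomes it depends on how much bound. Hydrodynamic coupling makes the ratio follow |Δf|^−0.15 without leveling off at any measurable coverage. Halving the bound amount makes identical liposomes look about 10% more dissipative, which you could mistake for a cholesterol effect.

Use the prefactor in ΔD = a|Δf|^0.85 instead.

1. Set both signals to zero just before the liposomes arrive, because any leftover DNA signal distorts the fit.
2. Select the binding phase, from well above noise and drift to the plateau, and bin it by |Δf|.
3. Fit each log-log slope freely, expecting about 0.85.
4. Fix one exponent for both formulations. With 0.85, ln a is the average of ln ΔD − 0.85 ln |Δf|.
5. Confirm that ΔD/|Δf|^0.85 is flat and that a holds when you trim both traces to their overlap.

Quote a with its exponent, units and window. Should the formulations need different exponents, their prefactors cannot be compared, so read off ΔD at matching |Δf|.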